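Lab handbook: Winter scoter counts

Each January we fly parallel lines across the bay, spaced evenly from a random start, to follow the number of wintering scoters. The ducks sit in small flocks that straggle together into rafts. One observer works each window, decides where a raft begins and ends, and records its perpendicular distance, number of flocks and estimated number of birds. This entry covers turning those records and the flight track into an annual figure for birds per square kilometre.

1. Before fitting a detection function, plot total flocks and total birds in equal-width distance bands, pooled and by winter. Add raft counts and mean raft size. Observers may divide nearby rafts but merge distant ones, which looks like missing small, distant rafts. Regrouping preserves the totals, so let them decide.

2. Bootstrap whole lines, because a few enormous rafts can conceal a decline.

3. Where totals stay level, use a strip transect: D = N/(2wL), with N birds inside half-width w and L kilometres flown. A detection function would compensate for birds already counted, even with raft size as a covariate. A spurious detection probability of 0.8 adds 25%.

4. Where totals fall, birds are being missed, so narrow the strip or model detection, preferably for individual flocks.

5. Count only flocks inside the boundary where positions allow, since including whole straddling rafts inflates absolute density. Bootstrap lines for intervals and confirm that narrower strips agree.

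6. Standardize for observers and conditions before comparing winters. Report a relative index, because diving birds can be missed at every distance.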